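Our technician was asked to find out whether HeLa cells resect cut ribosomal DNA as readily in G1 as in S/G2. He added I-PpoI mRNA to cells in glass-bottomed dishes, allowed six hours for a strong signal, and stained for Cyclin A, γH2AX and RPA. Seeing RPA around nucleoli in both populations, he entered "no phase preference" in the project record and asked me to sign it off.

I could not sign, because six hours gives G1 time to catch up. Early resection occurs mainly in S/G2, with G1 following from approximately four hours, perhaps because the enzyme keeps recutting. He needs dishes stopped at 0, 1, 2, 4 and 6 hours, scored for the RPA-positive proportion of damaged cells in each population. The verdict should come from hours 1 to 2 or, if HeLa timing differs, the first point with comparable damage and clear S/G2 RPA. Any later G1 response should be recorded separately as following prolonged exposure.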